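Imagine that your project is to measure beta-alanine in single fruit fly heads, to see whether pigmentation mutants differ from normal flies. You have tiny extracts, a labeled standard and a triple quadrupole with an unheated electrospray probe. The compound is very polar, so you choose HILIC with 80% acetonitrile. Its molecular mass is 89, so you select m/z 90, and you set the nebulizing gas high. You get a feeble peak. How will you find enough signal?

Before you start pooling heads, ask what the instrument is throwing away. You told it to discard everything except 90. Yet in an unheated spray full of acetonitrile, an amine may travel with a solvent molecule attached. Add 41, and you have an adduct at 131.

Here is the part to remember. More nebulizing gas can increase the total signal while pushing nearly all of it into that adduct. Faster LC flow also tips the balance toward it. You could be making more analyte ions than ever while your peak sinks into the noise.

So begin with full scans, through the column, under your real running conditions. Then change the gas and the pump flow in turn, and plot the intensities of 90 and 131 separately.

Can't you just knock the solvent off? Try it, with plenty of drying gas and a hot desolvation line, but it may hang on. Calculations suggest that such an adduct might even be covalent. Could you use much less acetonitrile? Yes, but there goes your retention.

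If 131 still wins, make it your precursor, and your quantification limit may fall severalfold. If something obliges you to stay at 90, turn down both flows. When you fragment 131, choose two pieces of beta-alanine itself, since losing acetonitrile says little about identity. Measure your labeled standard as an adduct too, and calibrate on the ratio of the areas, because the two will rise and fall together. After that, leave the source alone.

Now prove that it works. Where you can see both precursors, they should give the same slopes, matrix factors and sample concentrations. Take the calibration down to single-head levels, and demand accuracy within twenty percent and a CV of twenty percent or better.

Our knowledge here comes from one other amine on one kind of instrument. If 90 does better in fly extract, use 90.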